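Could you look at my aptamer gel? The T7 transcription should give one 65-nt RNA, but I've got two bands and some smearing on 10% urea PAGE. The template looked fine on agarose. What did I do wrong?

Probably nothing, as T7 often gives extra products. I can't see the gel here, but these are the likeliest causes:

1. The RNA has extra 3′ nucleotides. T7 adds one or two untemplated bases, and can extend RNA that folds back on itself, giving longer bands and smear above the product. Try 1 to 2 hours with less enzyme. Two 2′-O-methyl residues at the template strand's 5′ end reduce untemplated addition.
2. The aptamer is partly folded. Add at least an equal volume of formamide dye with EDTA in excess over magnesium, heat for 3 minutes at 95 °C, and load less on a gel prerun to about 50 °C.
3. One band is template DNA, which also stains. Treat with DNase I for 15 minutes at 37 °C.
4. Smear below the product is incomplete or degraded RNA. Use fresh RNase-free reagents and check the template on urea PAGE, since agarose hides small length differences.

To tell these apart, run template alone, your original sample, a DNase-treated sample and a thoroughly denatured sample beside an RNA ladder. A band lost with DNase is template, bands that merge were conformers, and two that persist probably differ in length.

If both remain, cut out the one at 65 nt, elute it and refold it before testing binding. That is sufficient for most aptamer work.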